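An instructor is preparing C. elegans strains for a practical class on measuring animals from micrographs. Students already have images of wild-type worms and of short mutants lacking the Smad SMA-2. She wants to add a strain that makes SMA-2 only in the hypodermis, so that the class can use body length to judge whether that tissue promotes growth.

Most people would reach for rol-6 or dpy-7. However, growth needs adequate Smad at the right time, which hypodermal activity does not guarantee. These collagen promoters can therefore leave worms short, so start with elt-3.

Length also reflects input from several tissues, so an ineffective construct may add substantial growth alongside pharyngeal expression. Before dismissing the hypodermis, compare myo-2 and marg-1 driving sma-2 with and without that construct. Extra length suggests a contribution.

This advice rests mainly on sma-3, and laboratories disagree, so try both promoter types before the class.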